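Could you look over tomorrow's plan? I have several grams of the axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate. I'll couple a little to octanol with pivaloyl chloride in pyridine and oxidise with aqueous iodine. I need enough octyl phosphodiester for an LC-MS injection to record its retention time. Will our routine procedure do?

You need only an injection's worth from a plentiful stock, so yield is irrelevant. With this very sugar and octanol, pyridine can attach to the anomeric carbon, giving a major N-glycosyl pyridinium by-product. For preparative work I would therefore start with 2,6-lutidine in both stages. However, the diester still forms in pyridine, and that is all you require.

Couple, oxidise and work up normally, then dilute a sample for injection. Assign the retention time from the diester's expected mass, not simply the tallest peak. Go ahead with your routine procedure tomorrow.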